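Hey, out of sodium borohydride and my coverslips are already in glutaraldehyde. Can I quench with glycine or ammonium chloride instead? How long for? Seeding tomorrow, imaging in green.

Yes, either will do, and I'd use glycine. Finish the glutaraldehyde at its usual time, typically 15 minutes, and wash three times in PBS. Add 100 mM glycine in PBS (7.5 mg/ml, pH about 7.4) for 30 to 60 minutes at room temperature, changing it once, then wash three more times. Fresh 50 mM ammonium chloride in PBS for 30 minutes also works, as does 100 mM Tris at pH 7.5 to 8. If you need time to make something up, move the coverslips into PBS now, since longer in glutaraldehyde means more background.

The catch is autofluorescence. These quenchers block free aldehydes, which makes the surface safe for cells, but they don't remove glutaraldehyde's fluorescence as borohydride does, and it shows up in green. With a thin coat of bright green gelatin, that usually just means slightly lower contrast in the holes. It matters more if your green signal is dim GFP or a weak antibody stain, in which case move the stain to far red if you can.

After quenching, sterilise as usual, for example with 70% ethanol for 15 to 30 minutes, rinse three times in sterile PBS and store overnight at 4°C in the dark. Tomorrow, give the coverslips 30 to 60 minutes in complete medium at 37°C, which mops up remaining aldehydes, and replace it before seeding. Rinse especially well if you used ammonium chloride, because carryover raises lysosomal pH.

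Check a spare coverslip today at your usual green settings. If the gelatin is fluorescent, scratch it with a pipette tip and look for a crisp, dark line. If it is unlabelled, check that the glow is well below your expected signal. Should the background be too high, borrow some borohydride and treat them before seeding, using a fresh 5 mg/ml solution in PBS for 3 to 15 minutes, followed by thorough washing and sterilising. Whichever you use, quench every coverslip in the experiment the same way.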